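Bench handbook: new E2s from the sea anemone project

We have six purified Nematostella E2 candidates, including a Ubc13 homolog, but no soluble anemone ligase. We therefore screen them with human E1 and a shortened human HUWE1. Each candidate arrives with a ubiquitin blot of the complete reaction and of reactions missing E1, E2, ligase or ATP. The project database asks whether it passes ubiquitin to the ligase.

1. Enter "catalytic role untested" for now. Omission removes the whole protein, and shortened HUWE1 can smear with an unchargeable E2 variant despite a blank no-E2 lane. This is sparsely documented, so check each candidate.

2. Mix 300 nM E1, 2.5 µM candidate, 20 µM ubiquitin and 5 mM ATP in magnesium buffer, without ligase or partners, which can drain the thioester. Stop within ten minutes at room temperature. A reduction-sensitive band about 8.5 kDa higher on a nonreducing gel establishes charging only.

3. Purify the catalytic cysteine-to-alanine mutant, because serine could still accept ubiquitin. Verify folding and failure to charge, so that only chemistry differs.

4. Blot reduced ligase reactions containing matched amounts of mutant and wild type. This comparison isolates catalysis, so it outranks extra omission lanes.

5. Enter "transfers" only if the candidate charges and its smear needs the cysteine. If the mutant also smears, the result is undecided, so try shorter incubations or full-length ligase.

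6. Assay Ubc13 with ligase both with and without its variant partner. Inspect for monoubiquitination and free chains, since activity need not produce a smear.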